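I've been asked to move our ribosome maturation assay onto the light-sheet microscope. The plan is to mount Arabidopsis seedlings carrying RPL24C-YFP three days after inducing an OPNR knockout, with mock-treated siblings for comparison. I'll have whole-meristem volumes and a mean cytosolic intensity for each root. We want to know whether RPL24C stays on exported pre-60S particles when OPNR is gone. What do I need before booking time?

I need a different reporter. In these meristems, cytosolic RPL24C-YFP starts bright and drops after knockout, even though native RPL24C builds up in cytosolic 60S fractions from callus lacking OAP1 or CDC48D. Changing microscopes won't fix that. The baseline might hide retention, or the tag might upset recycling, but neither explanation is established.

Evidence on RPL24C itself will have to come from 60S mass spectrometry. For an indirect imaging readout, I'll cross in YFP-NOG1-1, which is normally nuclear, and score its background-subtracted cytosolic gain over mock roots at identical settings, with the knockout verified.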